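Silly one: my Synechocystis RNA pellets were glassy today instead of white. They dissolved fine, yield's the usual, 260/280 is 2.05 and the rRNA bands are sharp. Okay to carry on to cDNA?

Yes, carry on. Clean RNA pellets are often glassy, and whiteness mostly reflects salt, other carryover or how wet the pellet is. Yours dissolved well, with normal yield, a good ratio and sharp bands, so go ahead with your usual DNase treatment and cDNA synthesis, including a no-RT control.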